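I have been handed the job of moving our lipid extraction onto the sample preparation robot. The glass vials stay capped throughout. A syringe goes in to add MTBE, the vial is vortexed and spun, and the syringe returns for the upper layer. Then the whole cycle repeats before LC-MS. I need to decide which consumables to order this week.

My instinct is PTFE/silicone, since it reseals. But what will the solvent touch after several punctures? The facing will be fractured, so vortexed MTBE will reach the silicone and load my extracts with polysiloxanes. I'll order unbacked PTFE discs, which should lower those peaks around a hundredfold or more. They won't reseal, but that is workable if I keep vials cold and process them promptly. A blunt tip could core them, so I also need a conical side-port needle. The benefit may vary between setups, so I'll check fully pierced, vortexed blanks.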